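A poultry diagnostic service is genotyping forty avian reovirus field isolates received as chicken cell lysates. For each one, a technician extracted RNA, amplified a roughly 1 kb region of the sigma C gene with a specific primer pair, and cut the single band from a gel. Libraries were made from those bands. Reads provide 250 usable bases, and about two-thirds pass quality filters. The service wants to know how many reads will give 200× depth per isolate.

Depth equals raw reads × read length × pass fraction × viral fraction, divided by target length. The viral fraction reflects what enters the library. With resin-cleaned lysate and single-primer amplification, host material carries through, leaving field isolates around 1–5% viral unless rRNA is depleted. Here, only an excised, specific PCR product enters, so the fraction is close to one and depletion is unnecessary. Rearranging gives the usual requirement of 200 × 1,000 / (250 × 2/3), or 1,200 reads. Allow several thousand per isolate for uneven pooling and sequence as normal.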